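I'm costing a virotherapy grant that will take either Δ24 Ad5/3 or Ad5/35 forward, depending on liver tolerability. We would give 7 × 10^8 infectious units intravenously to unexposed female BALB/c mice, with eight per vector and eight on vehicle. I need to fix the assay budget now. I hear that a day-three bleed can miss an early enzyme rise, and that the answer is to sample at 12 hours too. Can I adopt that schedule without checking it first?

Yes, write both bleeds into the grant. With those mice and that dose, both vectors raise ALT at 12 hours, and the rise can be over by 48–72 hours. Paying for day three alone could leave you choosing between two apparently harmless candidates.

Your sample count is groups × mice per group × times, or 3 × 8 × 2 = 48. ALT, AST and LDH make a reasonable panel, which brings you to 144 assays.

What you cannot assume is a clean late result. Other vectors in other strains can cause serious injury at two to three days, and laboratories do not all see the same late pattern. Allow for a small opening cohort, with preset humane endpoints, to compare ALT and AST with vehicle at both times. If the rises are confined to the early sample, use that sample to rank your candidates and the later one for safety. Late elevations would call for histology and closer monitoring, or less virus.

Request 144 assays, plus the opening cohort and a histology reserve.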